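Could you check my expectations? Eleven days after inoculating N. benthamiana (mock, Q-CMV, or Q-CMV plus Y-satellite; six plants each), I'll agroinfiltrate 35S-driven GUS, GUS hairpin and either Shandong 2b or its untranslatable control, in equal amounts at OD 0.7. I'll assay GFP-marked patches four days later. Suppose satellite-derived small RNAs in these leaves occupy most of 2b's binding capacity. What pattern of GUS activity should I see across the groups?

We can work this out by following a newly made 2b molecule. It appears a day or two after infiltration, just as the cell starts transcribing GUS and dicing the hairpin. In a mock leaf, it binds GUS small RNA duplexes and keeps them out of Argonaute, so GUS message survives and enzyme accumulates. In a satellite leaf, it meets a pool of competing duplexes that has been building for days and is still being replenished. With most of its capacity occupied, GUS duplexes slip past and silencing proceeds.

What else does that cell contain? Q-CMV supplies its own 2b and its own small RNAs, which could respectively raise the baseline and compete for Shandong 2b. To erase our pattern, the helper would have to either abolish hairpin silencing or saturate the added suppressor by itself. Its 2b is comparatively weak, and helper small RNAs are generally less abundant than those from this satellite, so we expect modest shifts. The helper-only groups will show their size.

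Could satellite small RNAs also swamp the silencing machinery and raise GUS? They would have to exclude most hairpin-derived guides from Argonaute. A strongly expressed hairpin produces plenty of guides, and each loaded complex cuts repeatedly, so a reversal is unlikely. GUS is stable, meaning that our day-four reading sums the preceding days, but the competition is present throughout that period.

We should see low GUS with the untranslatable control in all three backgrounds, perhaps slightly raised by Q-CMV alone. Shandong 2b should give high GUS in mock and Q-CMV plants, but much less in Q-CMV plus satellite plants, approaching their control level with some residual rescue. The key comparison is the ratio of 2b to control within each background, which should shrink clearly with the satellite.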